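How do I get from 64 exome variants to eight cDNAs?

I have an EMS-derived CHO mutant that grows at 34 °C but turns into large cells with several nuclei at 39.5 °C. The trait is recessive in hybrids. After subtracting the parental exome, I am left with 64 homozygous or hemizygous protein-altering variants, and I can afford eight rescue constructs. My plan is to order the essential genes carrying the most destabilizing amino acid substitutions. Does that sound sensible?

Best answer: That shortlist would omit any gene that becomes necessary only in the heat. Cells can lose such a gene completely and still grow at 34 °C. Put nonsense, frameshift and canonical splice variants back, and never penalize a candidate for being dispensable at 37 °C.

Narrow the field using your phenotype. Stain DNA, tubulin and actin, and if cleavage fails, prioritize cytokinesis genes and those in neighboring processes. Order the strongest matches first, whatever their allele type, then share the leftover places between possible nulls and possible heat-labile essential proteins.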